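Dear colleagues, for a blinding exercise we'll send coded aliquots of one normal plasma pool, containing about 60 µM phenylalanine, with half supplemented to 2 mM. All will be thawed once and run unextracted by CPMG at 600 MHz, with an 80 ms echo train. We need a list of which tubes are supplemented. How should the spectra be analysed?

Uneven handling is the customary concern, but every tube gets the same single thaw.

Filtering away large molecules does also cost signal from small ones bound to them, and plasma protein can take up to a third off phenylalanine. To estimate totals, we would multiply by about 1 + 0.567 × its extra linewidth in Hz, net of the protein-free width and formate's shim correction.

For that loss to spoil your list, though, it would have to close a roughly thirtyfold gap. A supplemented tube reading a third low still shows about 1.3 mM, against 60 µM or less. We'll simply integrate the aromatic phenylalanine peaks as usual and sort the tubes into high and low.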